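An inner-ear hair cell that stays bright with calcium dye after its sensory channels shut appears to have kept its calcium. In fact the cytosolic signal has fallen. The steady glow comes from the top of the cell, probably from dye caught in organelles, and measuring lower down exposes the drop. Wherever part of a reporter is stranded away from the action, reading all of it makes the action look slight.

The following job needs similar care.

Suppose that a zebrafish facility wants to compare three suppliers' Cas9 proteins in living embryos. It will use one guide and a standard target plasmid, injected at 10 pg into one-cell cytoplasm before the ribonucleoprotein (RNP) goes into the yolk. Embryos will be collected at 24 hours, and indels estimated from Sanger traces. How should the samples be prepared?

The reporter is now the plasmid. Copies that reach nuclei can be cut and repaired, and so respond as the cytosolic dye does. Those left in the cytoplasm probably stay unedited. Lysing whole embryos would push all three readings towards the detection limit, and good protein might be rejected.

A microscopist can simply move the measuring box, whereas here the nuclei must be physically recovered before DNA extraction. Inject about 3 fmol of each RNP, since plasmid assays take twice the genomic dose. Dechorionate and wash twenty embryos, and homogenise them in 20 µL of ice-cold buffer. Pellet at 10,000 × g for 8 minutes, resuspend in 200 µL, and underlay with 200 µL of 1 M sucrose. Spin at 5,000 × g for 8 minutes, repeat the cushion, and digest the final pellet with proteinase K for PCR.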